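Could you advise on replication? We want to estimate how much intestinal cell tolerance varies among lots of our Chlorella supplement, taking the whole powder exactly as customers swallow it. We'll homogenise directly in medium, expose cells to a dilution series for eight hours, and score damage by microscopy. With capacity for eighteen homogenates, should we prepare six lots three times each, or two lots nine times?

Green pigment often raises fears of interference with absorbance readings, but you're scoring by microscope. A subtler issue is that manufactured materials carry unlisted extras, whose effects tend to be attributed to the main ingredient. On dried algae, washable material, possibly salts from cultivation, can make the organism seem much more toxic than it is.

That error requires a claim about the organism, however, and yours concerns the powder as swallowed. Any residue belongs in your measurement, and its variation is part of what you want to estimate.

Keep the direct homogenisation and choose six lots, since two would say little about the spread. Prepare each independently on three days, run all six together each day, and estimate variation between lots separately from variation between preparations.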